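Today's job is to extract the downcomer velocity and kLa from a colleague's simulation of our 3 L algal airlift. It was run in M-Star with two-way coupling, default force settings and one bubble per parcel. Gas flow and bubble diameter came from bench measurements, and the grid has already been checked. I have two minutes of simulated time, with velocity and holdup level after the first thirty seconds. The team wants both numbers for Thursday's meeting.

Could the liquid be getting too little push? That happens when bubbles are grouped, because M-Star's default has scaled a parcel's force by the square root of its bubble count. Groups of fifty lose around half the circulation with hardly a sign in kLa. Here each parcel holds one bubble, and one raised to any power is one, so the full force already reaches the liquid. The coupling exponent can stay as it is. I'll discard the first thirty seconds, average the remaining ninety, and report both numbers with their variability.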